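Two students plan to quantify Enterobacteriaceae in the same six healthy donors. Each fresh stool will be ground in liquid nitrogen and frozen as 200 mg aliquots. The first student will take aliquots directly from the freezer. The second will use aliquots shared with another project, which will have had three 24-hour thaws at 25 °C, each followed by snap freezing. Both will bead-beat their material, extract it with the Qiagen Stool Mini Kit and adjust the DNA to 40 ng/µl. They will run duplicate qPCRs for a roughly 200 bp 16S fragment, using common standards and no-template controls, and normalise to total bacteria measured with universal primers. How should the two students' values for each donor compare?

The second student should obtain higher relative Enterobacteriaceae values for most donors, possibly by tenfold or more, although the increase will vary between donors.

Freeze-thaw damage alone would matter little. DNA from lysed cells largely stays in the aliquot, both students bead-beat anyway, and a 200 bp target tolerates considerable fragmentation. If the thaws lasted only minutes, the values should agree closely.

These thaws, however, total 72 hours at 25 °C in moist stool without preservative. Grinding and freezing kill only some cells, and surviving Enterobacteriaceae, being facultative anaerobes, can recover and multiply within each day of warmth. Most of the dominant strict anaerobes fare poorly after exposure to air. Enterobacteriaceae usually start as a small minority, so just three or four net doublings would raise their share roughly tenfold.

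Adjusting the DNA concentration and normalising to total bacteria cannot correct this, because the community itself has changed. The first student's values better represent the donors, and the second should use aliquots that have never been thawed.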